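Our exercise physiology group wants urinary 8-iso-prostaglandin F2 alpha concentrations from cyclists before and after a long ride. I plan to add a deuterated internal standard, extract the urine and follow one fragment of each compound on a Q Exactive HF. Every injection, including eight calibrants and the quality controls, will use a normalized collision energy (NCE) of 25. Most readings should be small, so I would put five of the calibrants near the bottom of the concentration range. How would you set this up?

Calibrate at NCE 25 and measure every sample at that same setting, just as you propose.

Add the same amount of internal standard to each calibrant, control and urine aliquot before extraction. Integrate the two fragment peaks and divide the analyte's area by the internal standard's. Fit the calibrants to ratio = a × concentration + b with your usual weighting, then calculate each unknown as (ratio − b)/a.

Bunching points at the low end does cause trouble when the points are collision energies. On the Q Exactive HF, lipid mediators often keep almost the same relative ion intensities below about NCE 18, so someone mapping fragmentation can spend several settings collecting one spectrum over and over.

Your closely spaced points are concentrations, and your energy never changes. Whatever fraction of the precursor becomes your fragment at 25, it does so in calibrants and samples alike, and the calibration slope already includes it. Keep the five low calibrants where you expect the cyclists' values to fall, and run the batch as planned.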